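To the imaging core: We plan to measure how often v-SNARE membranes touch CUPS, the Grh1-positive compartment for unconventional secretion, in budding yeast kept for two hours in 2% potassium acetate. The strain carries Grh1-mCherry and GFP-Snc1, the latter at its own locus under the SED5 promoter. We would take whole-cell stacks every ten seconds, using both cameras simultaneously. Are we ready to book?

Reply: Movement between channels often spoils contact measurements, but simultaneous capture takes care of that.

However, you are detecting a class of membranes through just one of its two sister proteins. Sharing a job doesn't guarantee sharing a distribution under stress, and an encounter can only be scored when both partners are visible.

With your promoter and medium, fewer than one cell in twenty keeps even faint Snc1 foci. Your contact rate would come out too low, perhaps suggesting that these membranes never visit CUPS.

Snc1 can't substitute for Snc2 here. For reasons nobody knows, Snc2 stays bright on the remodeled trans-Golgi network and on small structures, and briefly touches CUPS in roughly an eighth of cells. Before booking, tag SNC2 at its locus with one N-terminal GFP under the same promoter, and keep your ten-second stacks. To identify the large puncta, make a companion strain with GFP-Snc2 and Drs2-3xmCherry. Drs2 is embedded in the membrane, whereas peripheral Golgi markers can fall off during starvation.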